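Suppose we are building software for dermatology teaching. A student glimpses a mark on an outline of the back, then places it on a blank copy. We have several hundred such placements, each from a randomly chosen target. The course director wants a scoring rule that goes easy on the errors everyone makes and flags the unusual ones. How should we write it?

Your rule needs a map of where everyone's memory is pulled. Miss a region, and you will penalize ordinary errors around it. You could fit four prototypes, but then you have chosen the count yourself, and single placements carry too little signal to expose the mistake. Putting those four at the shoulders and hips makes the same assumption.

So let the bias build up through serial reproduction. Begin 500 chains at random positions. Show each mark for a second, wait a second, and collect the placement on a randomly shifted outline. That answer becomes the target for someone new to the chain. Run about 20 generations, or more if the distribution is still moving.

Now smooth the endpoints with a Gaussian about 0.025 of image size wide. Expect patches of unequal strength, some elongated, toward the outline's edges and angles. Confirm attraction by checking that neighboring errors point the same way more often than chance. Build your allowances around this whole map and those error directions, since the number of peaks changes with smoothing. And if your software uses a different viewing time, run the chains at that time.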